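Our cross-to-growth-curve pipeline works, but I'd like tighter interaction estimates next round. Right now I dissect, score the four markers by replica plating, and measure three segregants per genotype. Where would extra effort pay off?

I'd put the effort into more independent segregants per genotype, going from three to about eight. Segregants differ through background variants and new mutations, which repeat readings can't average out. A pairwise interaction combines four genotype means, so its standard error is about twice that of one mean, and going to eight cuts it by roughly 40 percent.

In order of payoff, I would do the following.

1. Dissect about 50 tetrads. With four unlinked markers and good viability, that gives around 12 spores for each of the 16 genotypes, so most will reach eight. Favor the wild type and single mutants for any extras, since they enter many comparisons, and choose spores without regard to colony size.
2. Run each plate as a complete block. Put every genotype on every plate, randomize positions, and repeat on a second day from fresh precultures with a new layout. Use wild-type segregants from the cross as your reference.
3. Standardize the cultures. Use the same preculture time, one batch of medium and a starting OD600 of about 0.05. Fill the outer wells with medium if you see edge effects, and fit growth rate over a fixed, blank-corrected OD range.
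4. Fit all the data in one model. Use log growth rate if your null is multiplicative, with genotype interactions as fixed effects and segregant and plate as random effects. Counting wells as independent replicates makes the intervals misleadingly narrow.
5. Verify the genotypes. Check for 2:2 segregation, record mating type, and confirm ambiguous calls by PCR. If one marker is dsdAMX, type that locus by PCR in every strain you measure until you know your plates agree. D-serine calls can be less reliable than antibiotic calls, and miscalls bias interactions however many segregants you add. Freeze strains promptly, because sick mutants pick up suppressors that look like positive interactions.

Before starting, use your existing data to compare variation among segregants with variation among repeats of one strain. If repeats vary more, extra days will help more cheaply than extra dissection. If the interactions you care about are only a percent or two, switch to competition against a fluorescent reference for those genotypes.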